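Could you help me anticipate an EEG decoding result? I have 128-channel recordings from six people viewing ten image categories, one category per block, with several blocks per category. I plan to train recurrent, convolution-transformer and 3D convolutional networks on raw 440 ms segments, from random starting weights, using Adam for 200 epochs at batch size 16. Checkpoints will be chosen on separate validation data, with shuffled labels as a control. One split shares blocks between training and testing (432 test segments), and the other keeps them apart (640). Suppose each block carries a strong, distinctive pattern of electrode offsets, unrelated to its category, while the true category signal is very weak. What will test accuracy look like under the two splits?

I start with what a participant experiences. They settle into a block and watch one category for its whole duration, while the gel, sweat and skin contact under each electrode change slowly. Each image evokes a brief response, but that response is very weak here, and it rides on offsets that persist from one image to the next. By the next block of the same category, the offsets are different. A raw 440 ms segment therefore tells me much more about when it was recorded than about what the person saw.

Because each block has one label, a network can learn to recognise the offsets and look up the category. All three architectures can do that. The shortcut works on test segments from familiar blocks and fails on new ones. Validation won't prevent it if the validation segments also share blocks with training.

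Could random starting weights create the gap by luck? They would have to move accuracy by tens of percentage points, consistently favouring one split. With such an easy feature and 200 epochs, I would roughly expect a few points of variation. That could reorder the architectures, but it would not explain the gap.

I also wonder whether the control would give false reassurance. Shuffling labels segment by segment breaks the link between block and label, so it gives about 10% even when the real score depends entirely on offsets. Assigning random labels to whole blocks is more revealing, because shared-block accuracy should stay high.

I expect accuracy far above chance with shared blocks, plausibly near ceiling, and close to the 10% chance level with separate blocks, perhaps slightly higher from the weak category signal. The second score will be noisier than 640 segments suggests, since segments within a block tend to be right or wrong together. I would report that score as the measure of category decoding, with validation blocks also kept separate.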